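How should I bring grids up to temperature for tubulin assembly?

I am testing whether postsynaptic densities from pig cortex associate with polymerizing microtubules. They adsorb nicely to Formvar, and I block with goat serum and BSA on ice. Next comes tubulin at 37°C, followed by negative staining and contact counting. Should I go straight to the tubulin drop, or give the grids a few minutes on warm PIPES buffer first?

Warm them on 10% goat serum for 15 minutes at 37°C, in addition to your cold blocks. Put protease inhibitor cocktail in both serum steps at 1:100, since warmth encourages proteolysis. Then rinse quickly, float on cold tubulin with GTP, and return to 37°C in a humid chamber.

Both of your options risk the same artifact. A film that has only been blocked cold can collect plenty of microtubules at 37°C even with no sample on it. Any that happen to cross a density get counted as bound. One possible explanation is that heat exposes new sticky patches, and PIPES alone would do nothing to coat them.

This advice rests on mainly qualitative evidence from one assay system, so try three kinds of empty grid. An unblocked one tells you the tubulin polymerizes, a cold-blocked one reveals your present background, and one blocked both ways should show hardly any microtubules per field. Block warm for longer if needed. For the real counts, use similarly sized latex beads, treated identically, as your chance baseline.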